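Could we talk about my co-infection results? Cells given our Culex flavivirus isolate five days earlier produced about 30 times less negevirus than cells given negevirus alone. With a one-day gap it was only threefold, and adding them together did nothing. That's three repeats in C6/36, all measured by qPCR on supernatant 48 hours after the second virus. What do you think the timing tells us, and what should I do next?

The timing suggests that the flavivirus needs several days either to establish itself or to damage the cells. Negeviruses replicate very quickly, so they probably outrun it when given together or a day later. By day five, it may occupy most cells and have tied up membranes or host factors. Classical siRNA silencing is unlikely, since C6/36 cells lack functional Dicer-2.

That defect can also let a normally harmless flavivirus become cytopathic after three or four days, and sick cells may simply produce less negevirus. Isolates vary, so check yours first. Compare flavivirus-only wells with mocks by microscopy, cell counts and MTT at both challenge and harvest, since damage can emerge late. If viability falls, repeat in RNAi-competent cells that support both viruses, or in healthy, persistently infected cultures. Older, crowded cultures can also yield less, so controls must be mock-infected and aged for the same five days.

If the cells stay healthy, I'd stagger flavivirus infections five, three, one and zero days before a single challenge, using your usual dose and a tenfold lower one. Measure intracellular flavivirus RNA at challenge and, if possible, stain for dsRNA to estimate the infected fraction. If suppression follows viral load regardless of interval, establishment explains it. If equal loads protect better after longer gaps, suspect a slower cellular change.

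Wash off the negevirus inoculum and sample cells and supernatant at 2, 12, 24 and 48 hours. Less cell-associated RNA at two hours suggests impaired binding or entry, a later gap suggests replication, and a drop only in supernatant suggests assembly or release. Early samples may also reveal short-gap effects hidden by a 48-hour plateau. Confirm the key comparison by plaque assay or TCID50, including a flavivirus-only control.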